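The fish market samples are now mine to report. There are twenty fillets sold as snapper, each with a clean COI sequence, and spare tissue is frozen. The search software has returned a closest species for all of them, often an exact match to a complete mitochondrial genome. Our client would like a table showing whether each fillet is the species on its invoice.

Before I dispute a supplier's label, I need grounds to believe the database's label. Record length won't supply them. In ticks, the mitogenome JN248424.2 is named *Ixodes ricinus* although its 16S matches *I. acuminatus*. That says nothing about error rates in fish, so I must inspect my own references.

I'll list the snappers and likely substitutes, including synonyms, and obtain several independent COI sequences for each, ideally from museum vouchers. Gaps matter because, with the true species absent, a misnamed hit wins unopposed.

Then I'll align just my amplified region from references and fillets and build a bootstrapped maximum-likelihood tree. Each winning record must sit among independently identified fish of the same name. Any that doesn't is set aside for verification, and I search again. Raising the identity threshold would leave a misnamed exact match in place.

Fillets offer little morphology, so I'll confirm with a second marker, checked the same way. Where markers disagree or a likely substitute has no reference, my table will say provisional, and the tissue stays frozen.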